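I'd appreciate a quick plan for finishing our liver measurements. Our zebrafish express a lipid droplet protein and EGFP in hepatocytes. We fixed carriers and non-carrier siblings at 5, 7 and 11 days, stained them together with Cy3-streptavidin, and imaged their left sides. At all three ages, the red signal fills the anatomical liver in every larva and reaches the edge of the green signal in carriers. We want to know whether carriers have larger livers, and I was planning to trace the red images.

Go ahead and trace Cy3 in both groups.

The stain becomes misleading when a transgene changes hepatocytes so that their endogenous biotin no longer marks the organ. With UHRF1 overexpression, for example, livers go dark by day 7 although EGFP still shows them, and the transgenics need a different outline. In your fish, red covers the whole liver in both genotypes at every age you are comparing. It already gives you comparable boundaries.

Code the filenames so that the person tracing does not know the genotype, and supply only the red channel. Set the spatial scale, draw around each left lobe without including gut or yolk, and export the area. Apply the same rule for rejecting tilted or damaged specimens to everyone.

Compare carriers with siblings within each age, accounting for clutch if you used several. If you analyze log areas, exponentiating the genotype difference and its confidence limits gives a size ratio with an interval. Plot the individual larvae, and describe the outcome as projected left-lobe area measured by Cy3-streptavidin.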